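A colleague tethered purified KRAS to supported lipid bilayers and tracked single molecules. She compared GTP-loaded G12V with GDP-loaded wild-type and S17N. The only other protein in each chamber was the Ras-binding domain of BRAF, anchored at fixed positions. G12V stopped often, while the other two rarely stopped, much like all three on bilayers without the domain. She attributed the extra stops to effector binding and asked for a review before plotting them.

Her reading is sound. A stop can reflect binding to any slow partner, so the review begins by asking which partners were available. In EGF-stimulated cells, these include the activator SOS1, which can spend around twice as much time trapped as BRAF. S17N binds SOS1 tightly, which is probably why it can then be trapped more than an oncogenic mutant. Reports of that behavior are mixed, and she should check it by tracking SOS1 if she later moves into cells.

These chambers contain no exchange factor. The anchored BRAF domain is the only partner on offer, and the bilayers lacking it already account for nonspecific sticking. S17N is therefore a reasonable negative control here, with GDP-loaded wild-type providing a second one.

She should go ahead with the usual analysis. For each chamber, she divides stopped time by total tracked time, using the same detection settings throughout. She then subtracts the matching value without the domain and plots the means with the variation between independent bilayers. The excess for G12V can be reported as effector binding.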